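A red reporter inserted in the fly gene Gad1 can stay dark in neurons that don't use that gene, despite receiving its activator and recombinase. Possibly the whole locus is silenced, so counting red cells could underestimate the recombination it is meant to reveal.

An empty blot can be equally misleading. The biotin-tagging enzyme AirID labels other proteins but, when unfused, does not detectably label itself, possibly for want of exposed lysines. Each signal depends on the reporter's circumstances as well as on activity.

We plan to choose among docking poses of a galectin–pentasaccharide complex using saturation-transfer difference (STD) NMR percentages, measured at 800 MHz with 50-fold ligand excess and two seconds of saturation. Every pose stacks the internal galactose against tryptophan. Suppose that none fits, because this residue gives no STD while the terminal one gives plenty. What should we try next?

Here the reporter is the galactose resonance, and the circumstance it needs is sharpness, as the others apparently need an open locus or an exposed lysine. A residue in the binding site can broaden enough to lose its STD, probably through exchange. Docking again to fit that zero could eliminate a correct pose.

First compare the mixture's off-resonance spectrum, without relaxation filtering, against free pentasaccharide recorded under the same conditions. Build-up slopes will not restore a vanished signal. If the internal galactose is selectively and severely broadened by protein, stop fitting percentages. Count it as probably involved, without deriving a distance from the broadening, and count the terminal galactose on its STD. Then assess the poses qualitatively against both observations, allowing that the sugar may bind in more than one register.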